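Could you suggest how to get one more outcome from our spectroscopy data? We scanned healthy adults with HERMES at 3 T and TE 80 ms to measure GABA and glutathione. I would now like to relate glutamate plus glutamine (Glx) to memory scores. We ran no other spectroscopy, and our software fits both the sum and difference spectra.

Most people would reach for the sum, which keeps every transient without subtracting. In adults, however, its Glx usually has a larger between-subject coefficient of variation (SD/mean) than GABA difference Glx, and it can follow linewidth.

Prespecify the difference estimate, adjust for linewidth, and repeat with the sum as a sensitivity analysis. Call the memory association exploratory, since neither estimate reliably ranks people as short-TE PRESS would, even after rescaling. Findings across labs are mixed, so compare both estimates' variation and linewidth correlations before opening the scores.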